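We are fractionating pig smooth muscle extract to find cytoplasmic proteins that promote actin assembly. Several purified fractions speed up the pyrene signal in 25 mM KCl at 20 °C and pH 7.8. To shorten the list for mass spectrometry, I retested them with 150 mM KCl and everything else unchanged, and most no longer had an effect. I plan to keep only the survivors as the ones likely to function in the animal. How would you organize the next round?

Your shortlist could exclude proteins that work well in the pig. The retest imposed salt, which weakens charge-based binding, without the body heat and lower pH that encourage actin to assemble. Keep all the fractions for now.

Base the next selection on a reaction that combines 100 mM KCl, pH 7.0 and 37 °C, close to the animal's temperature. Set the pH in warm buffer, preferably MOPS, and take a temperature reading inside the cuvette. Actin will polymerize faster by itself, so pilot about 2 µM and dilute until you can resolve the lag. Rank fractions by maximum slope relative to an actin-only sample containing the same amount of column buffer.

Repeat your original low-salt assay on the same day. Fractions negative in both may have deteriorated, whereas those positive only in the original assay can reasonably move down the list. Take the warm positives toward 150 mM KCl without altering temperature or pH, then check them with profilin and TIRF filament counts.

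This kind of recovery is known for activated talin with vinculin and may not extend to your proteins. The rerun will tell you which ones share it.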